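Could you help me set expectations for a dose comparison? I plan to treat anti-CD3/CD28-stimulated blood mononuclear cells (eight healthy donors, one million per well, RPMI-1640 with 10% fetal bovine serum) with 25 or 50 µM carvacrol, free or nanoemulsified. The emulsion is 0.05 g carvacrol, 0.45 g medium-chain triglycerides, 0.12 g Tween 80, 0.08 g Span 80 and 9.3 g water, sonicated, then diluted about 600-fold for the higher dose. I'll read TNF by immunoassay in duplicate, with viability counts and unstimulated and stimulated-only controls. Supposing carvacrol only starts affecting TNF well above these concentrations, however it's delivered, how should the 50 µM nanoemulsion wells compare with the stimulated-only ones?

They should look about the same, with TNF well above the unstimulated wells and similar viability in both.

Your stock contains about 33 mM carvacrol, so a 600-fold dilution gives roughly the intended 50 µM, which you are supposing is inactive. That leaves the question of whether the oil and surfactants could lower TNF on their own. After dilution, the wells will contain roughly 75 µg/mL triglyceride, 20 µg/mL Tween 80 and 13 µg/mL Span 80, so the two surfactants together come to only about 0.003%.

To suppress TNF appreciably, these would need to damage membranes or disturb T-cell activation. Both are mild nonionic surfactants, and such damage generally takes considerably higher concentrations. Much of the surfactant will also be held on the oil droplets or bound by serum proteins, with your medium supplying roughly 2 mg/mL albumin. Medium-chain triglyceride is a fairly inert oil at this loading, and replacing one part in 600 of the medium with a mostly aqueous stock changes little else. The carrier is therefore unlikely to shift a strong anti-CD3/CD28 response.

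Absolute TNF may differ several-fold between donors, so compare each donor's nanoemulsion wells with that donor's stimulated-only wells. Expect the eight ratios to scatter around one, by roughly 10–20% from ordinary culture and assay variation, with no consistent direction. The 25 µM nanoemulsion and both free carvacrol doses should give the same picture.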